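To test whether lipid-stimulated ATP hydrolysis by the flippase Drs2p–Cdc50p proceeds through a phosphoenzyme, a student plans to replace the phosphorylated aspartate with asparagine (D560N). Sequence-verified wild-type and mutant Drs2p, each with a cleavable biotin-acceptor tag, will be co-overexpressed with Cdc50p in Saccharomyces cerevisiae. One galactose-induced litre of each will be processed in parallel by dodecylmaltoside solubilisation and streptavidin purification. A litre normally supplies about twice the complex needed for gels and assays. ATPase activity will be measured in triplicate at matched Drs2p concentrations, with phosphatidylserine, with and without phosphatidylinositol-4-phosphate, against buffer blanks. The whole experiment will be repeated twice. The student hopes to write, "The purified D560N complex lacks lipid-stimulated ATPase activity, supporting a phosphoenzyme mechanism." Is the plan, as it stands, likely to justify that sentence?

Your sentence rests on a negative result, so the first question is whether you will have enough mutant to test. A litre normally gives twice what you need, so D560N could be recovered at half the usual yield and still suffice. Whether it reaches that half is something you haven't measured. Asparagine resembles aspartate, but the amount of a membrane complex also depends on assembly, trafficking and degradation, so no argument from the sequence will settle it. It took an experiment to reveal the trouble, which is that yeast tends to accumulate very little of either Drs2p or Cdc50p when Drs2p carries D560N. The record is slim and the reason uncertain, so I can't give you a factor, but you should expect your litre to fall short.

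You would then have too little complex for gels and triplicates in both lipid conditions at the intended concentration. If you assayed whatever you recovered, missing stimulation could simply mean missing enzyme.

So no, I wouldn't count on this plan to support your sentence. Run a small trial purification of both constructs first, and compare the two subunits in samples representing the same amount of culture, since loading equal Drs2p would conceal the loss. Then enlarge the mutant culture by the deficit you find. When you assay it, check that the activity without phosphatidylinositol-4-phosphate is low enough for a wild-type-sized stimulation to show, because each microgram of scarce mutant may bring more contaminating ATPase with it.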